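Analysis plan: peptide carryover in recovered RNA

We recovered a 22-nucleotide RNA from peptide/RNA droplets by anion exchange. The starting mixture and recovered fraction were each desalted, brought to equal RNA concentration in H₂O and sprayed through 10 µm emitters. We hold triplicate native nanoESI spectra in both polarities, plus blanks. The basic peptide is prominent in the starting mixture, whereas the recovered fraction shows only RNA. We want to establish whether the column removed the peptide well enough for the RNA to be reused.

A missing peptide needs special caution when the spray solution contains D₂O, which can nearly abolish peptide signals in negative mode while leaving RNA visible, apparently through sodium adduction. These samples were both sprayed from H₂O, so that cause is absent. No solvent series or signal rescue is needed, and we will perform an ordinary carryover analysis.

1. We will fix the highest acceptable peptide concentration according to the RNA's intended use before processing the files.

2. We will check mass calibration and average an equal period of stable spray from every acquisition, applying the same processing settings throughout.

3. We will assign the peptide and RNA charge states in the starting mixture, including common adducts and any complexes. These assignments will define the search windows.

4. We will inspect those windows in every recovered-fraction spectrum and blank. A detection will require the correct mass and charge, signal-to-noise of at least three, and no corresponding peak in the blank. Both polarities will be searched.

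5. We will add known amounts of peptide to portions of the recovered fraction, bracketing the acceptance limit. Each will be sprayed in triplicate under the original conditions, from lowest to highest concentration, with fresh emitters. The lowest addition detected consistently will serve as the working detection limit in this matrix.

6. We will confirm that the recovered RNA has its expected intact mass and measure its concentration by absorbance at 260 nm. Relative peptide and RNA peak heights will not be treated as molar ratios, because the two ionize differently.

7. We will accept the fraction if peptide is undetected in every replicate and the detection limit lies below the acceptance limit. If sensitivity is insufficient, we will use a targeted LC-MS assay.

Provided these criteria are met, we will attribute the peptide's disappearance to removal by the column, report the detection limit and release the RNA for reuse.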